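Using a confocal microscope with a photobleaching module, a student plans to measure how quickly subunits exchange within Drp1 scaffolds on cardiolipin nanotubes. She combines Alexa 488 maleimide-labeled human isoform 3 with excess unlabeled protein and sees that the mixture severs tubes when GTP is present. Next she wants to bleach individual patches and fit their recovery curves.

Does severing validate her probe?

No. Unlabeled Drp1 could do all the cutting, and standard Alexa labeling nearly eliminates lipid-stimulated GTPase activity, so recovery might track defective subunits.

What should she test?

Using probe alone, she should confirm tube binding after washing and divide GTPase rates with cardiolipin liposomes by those without, rejecting ratios near one.

What could replace it?

BODIPY-FL iodoacetamide can preserve stimulation but risks aggregation. GFP impairs Drp1 at either end, yet a C-terminal monomeric EGFP fusion diluted 1:1 with unlabeled protein can work. Labs' results vary, including between ends, so she must verify her choice.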